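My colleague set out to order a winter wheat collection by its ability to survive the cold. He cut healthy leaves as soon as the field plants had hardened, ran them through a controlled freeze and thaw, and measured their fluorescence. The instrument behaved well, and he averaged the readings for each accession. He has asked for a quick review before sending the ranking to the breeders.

These signals come from leaf photosynthetic membranes, whose tolerance seems to mirror whole-plant hardiness only after prolonged natural frost. His early ranking may therefore say little about survival. He should repeat the assay on undamaged leaves in late winter, before growth restarts. To screen either run, he should correlate accession means for reaction-center density (RC/CSo and RC/CSm), trapping (TRo/CS) and electron transport (ETo/CS) with dissipation (DIo/CS). Every sign should be negative, and otherwise he should collect later. That screen is provisional, so key selections still need regrowth tests.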